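**Handout: interpreting a weak phenotype**

Building droplets from purified talin and vinculin requires vinculin to unfold from its closed shape. Its head grips its tail in two places. A mutant that loosens just one grip yields no droplets, because the other keeps the protein shut.

Screening plants for poor RNA movement uses an RNA that bleaches tissue around veins. Real movement mutants can remain bleached, probably because the RNA also travels in sap and through less affected channels. Both readouts stay much the same when only one of two contributors is damaged.

**Exercise**

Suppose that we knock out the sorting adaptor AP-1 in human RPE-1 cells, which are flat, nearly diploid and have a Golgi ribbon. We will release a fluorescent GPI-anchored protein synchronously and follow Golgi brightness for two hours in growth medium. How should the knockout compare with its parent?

**Solution**

Brightness falls whichever way cargo leaves, so any surviving exit can disguise a lost one. AP-1 matches the loosened grip or damaged channels. Microtubule-dependent tubules would match the second grip or the sap. We should suspect little difference, and hence an undeserved verdict against AP-1.

In HeLa cells, such tubules remove cargo apparently unsorted and hide AP-1 loss entirely. Whether RPE-1 cells do likewise needs testing. Measure both lines with and without nocodazole, starting from 10 µM applied four hours before release and maintained. Confirm that stacks disperse and parental cells still export. A knockout delay that grows in nocodazole would support a bypass. Before calling AP-1 unimportant, also inspect untreated cells for excess tubules shared with a normally separate cargo, such as VSVG.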